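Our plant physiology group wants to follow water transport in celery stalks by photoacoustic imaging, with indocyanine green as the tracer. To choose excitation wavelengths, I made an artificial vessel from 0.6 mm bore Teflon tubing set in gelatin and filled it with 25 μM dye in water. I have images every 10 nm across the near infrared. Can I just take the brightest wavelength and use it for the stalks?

That could give you the best wavelength for dye stuck to Teflon. Aqueous ICG adsorbs to this plastic and is thought to aggregate on it, which brings its two bands closer in height and pushes the maximum roughly 20 nm to the red. That estimate has little evidence behind it and says nothing about xylem walls.

View your vessel end on and see whether the signal forms a ring. To interpret it, cast four identical tubes holding ICG, water, copper sulfate and nickel sulfate, matching the absorbers' peak absorbances by cuvette. Scan them together and calculate each background-subtracted mean S, including the wall. Calibrate with P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is the cuvette absorbance.

If both salts appear solid and nickel recovers its cuvette shape, a hollow, shifted ICG signal points to your artificial vessel. Try a different material, checking that the lumen fills and the spectrum matches the cuvette. Then confirm your chosen wavelength with a full sweep of a dye-fed stalk.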